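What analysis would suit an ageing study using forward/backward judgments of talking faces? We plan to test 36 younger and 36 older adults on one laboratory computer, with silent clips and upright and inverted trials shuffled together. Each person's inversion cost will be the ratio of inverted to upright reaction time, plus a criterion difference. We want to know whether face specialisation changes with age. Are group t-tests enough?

Most people would worry that older adults are slower overall, but your ratio already cancels a uniform proportional slowing.

I'd look instead at having an obvious kind of strangeness switch on and off while people judge a subtle kind. They may borrow the obvious one as their answer, and pay for each switch in time. Interleaved upright faces tend to receive more "forward" responses, and inverted faces slower ones, probably for those reasons. Both your scores could therefore be inflated. If older adults are more affected by switching, which is plausible but untested in this task, a perfectly valid t-test would make them look more specialised for faces.

The mixing can itself produce the differences you plan to score, so change that first. Run upright and inverted faces in separate blocks with a break, giving 18 people in each age group each order. Keep forward and backward clips equally frequent and random within blocks. Then analyse log reaction time and criterion with age, orientation and block order as factors. Be prepared for little orientation effect on either, and make d′ your primary measure, because the upright sensitivity advantage persists under blocking.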